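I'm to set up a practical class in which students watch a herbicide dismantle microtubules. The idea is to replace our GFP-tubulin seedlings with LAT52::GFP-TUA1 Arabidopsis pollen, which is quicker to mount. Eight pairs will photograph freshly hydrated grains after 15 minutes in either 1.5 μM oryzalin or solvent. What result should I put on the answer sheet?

The exercise depends on a pattern disappearing, and I've only assumed that the pattern will be visible in the new material. Wherever a label fails to pick out a structure, intact and demolished versions look alike.

Here the solvent control is what could let me down. Tagged tubulin can be diffuse in untreated Arabidopsis grains, whether from weak incorporation, abundant free protein or something else. So my likely result is two matching green blurs, from which students would decide either that oryzalin does nothing or that grains have no microtubules. Not every lab finds the same, so I'll examine untreated grains beside antibody-stained wild type before writing anything.

Switching isoform or trying EB1 is a poor bet. The marker I want is LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain that can show filaments in both grains and tubes. I'll obtain a homozygous line of moderate brightness, confirm that it germinates, grows and sets seed normally, and compare both stages with anti-β-tubulin staining for excess bundling. Then I'll rehearse the class treatment. Filaments should persist in solvent and vanish after about 15 minutes in oryzalin, and once I've seen that, it goes on the sheet.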